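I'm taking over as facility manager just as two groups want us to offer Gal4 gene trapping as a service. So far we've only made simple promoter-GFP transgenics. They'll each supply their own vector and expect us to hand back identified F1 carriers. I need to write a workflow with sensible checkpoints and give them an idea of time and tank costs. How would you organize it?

I'd offer a capped pilot first, charging for screening effort rather than promising a number of lines, because yield depends heavily on their vectors.

1. Require a full plasmid sequence, approvals and a written definition of a carrier. Marker-positive fish don't necessarily have a productive trap. If Gal4 lacks a start codon and is made as a fusion, recommend Gal4-VP16, since the milder Gal4-FF can be too weak there to yield lines.
2. Establish a UAS reporter stock and check it against a known driver. Importing one may add three to four months.
3. Spend a month testing each vector in reporter embryos, starting with 25 pg each of plasmid and Tol2 mRNA. Require good survival, excision by PCR and mosaic expression, alongside a proven trap. Compare fusion traps with a Gal4-VP16 version at three days, and return clearly dimmer ones for redesign.
4. Raise about 100 of the brightest injected fish per vector, allowing three months.
5. Over two months, cross founders to the reporter and screen about 100 embryos each at days one, three and five. Stop and review if 30 to 50 founders yield no patterns.
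6. Have the group choose patterns, then raise 20 to 30 positive F1s each for three months. Hand them over with images, noting that mapping and separating multiple insertions remain their job.

Quote nine to twelve months. Per group, budget roughly five founder tanks, three reporter tanks and one or two per retained pattern, or about 120 to 180 tank-months for ten patterns. Bill screening separately at about two days weekly, and reserve small tanks for founders awaiting results.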